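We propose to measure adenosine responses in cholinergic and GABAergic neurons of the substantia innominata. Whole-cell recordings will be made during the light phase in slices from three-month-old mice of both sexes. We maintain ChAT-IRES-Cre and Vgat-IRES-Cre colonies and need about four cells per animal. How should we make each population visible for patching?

Review. Your choice determines how much of a cell's past its label reflects. A reporter supplied by breeding preserves expression from any age, while one delivered to adults registers only what follows. A cross could thus put cholinergic cells in both groups and hide a real difference in adenosine sensitivity.

Which drivers suffer has to be learned by staining. Here a Vgat cross can mark most cholinergic neurons, so use virus for that line. Inject about 30 nl of AAV10 hSyn-DIO-mCherry at eight weeks and record four weeks later. For ChAT-Cre, either route usually serves, with roughly nine in ten labeled cells or more being cholinergic. Because labs and animals vary, stain for ChAT in your recording region, aiming for at least 95% of labeled cells, and confirm the GABAergic label by Vgat in situ hybridization.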